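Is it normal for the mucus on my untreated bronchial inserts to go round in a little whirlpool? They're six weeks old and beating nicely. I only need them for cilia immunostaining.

Yes, that's normal, and it's a sign of a well-differentiated culture. The whirlpools are often called mucus hurricanes. They form when neighbouring cilia coordinate well enough to transport mucus, which ends up circling because the insert is round and has no exit. At six weeks and beating nicely, yours are ready to stain.

The one thing to do first is wash the mucus off, because it traps antibody and gives background once fixed. Add warm PBS to the apical side, about 200 µL for a 6.5 mm insert or 500 µL for a 12 mm one, and leave it for ten minutes at 37°C. Remove it gently from the edge without touching the cells, and repeat two or three times. If a stubborn plug remains, give it a longer soak and wash again the next day.

For a standard stain, fix both sides in 4% formaldehyde for 15 to 20 minutes at room temperature. Permeabilise with 0.2% Triton X-100 for 15 minutes, block in 3% BSA for an hour, and incubate overnight at 4°C with an antibody against acetylated alpha-tubulin or beta-tubulin IV. After washing, give it an hour or two in secondary with DAPI, adding phalloidin if you'd like cell outlines. If you also want basal bodies, gamma-tubulin often stains better after cold methanol, so fix a separate insert that way and leave out the phalloidin.

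Keep the membrane in its insert throughout staining and cut it out only at the end. Mount it cells up, with a thin spacer so that the coverslip doesn't flatten the cilia. Take confocal stacks from several positions, as the patch under the centre of the whirlpool may not be typical of the rest.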